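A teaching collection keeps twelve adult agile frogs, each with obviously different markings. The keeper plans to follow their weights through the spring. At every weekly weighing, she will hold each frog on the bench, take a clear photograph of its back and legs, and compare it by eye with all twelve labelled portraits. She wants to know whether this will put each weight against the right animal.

Most people would take the bench photograph and lay it beside the portraits. To see whether that is enough, consider how a match gets lost.

A photograph records markings together with posture, shadows and background. Software such as HotSpotter scores similarities and sorts the candidates, and a person inspects the first k. The percentage of matches lost through ranking is therefore 100 × true matches ranked worse than k / true pairs queried.

That loss matters when there are hundreds of images and only the leading suggestion is inspected. For adult agile frogs photographed indoors within a season, holding them underwater in a fixed pose then brings it close to zero.

Here the keeper looks at all twelve portraits herself. In effect, k equals the size of the whole catalogue, so no true match can lie beyond it and the numerator is zero. The frogs are also distinct enough to tell apart by eye. Submerging them would improve a ranking that she never uses. She should take the bench photographs and assign the weights as planned.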